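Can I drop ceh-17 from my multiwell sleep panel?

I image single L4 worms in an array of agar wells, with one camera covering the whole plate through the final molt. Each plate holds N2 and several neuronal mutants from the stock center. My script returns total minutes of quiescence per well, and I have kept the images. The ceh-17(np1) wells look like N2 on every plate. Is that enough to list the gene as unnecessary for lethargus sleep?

Best answer: Genotype that strain for fln-2(ot611) and outcross it before you drop anything. The stock-center ceh-17(np1) strain carries this X-linked nonsense allele. Its total quiescence looks roughly normal, but a deficit emerges in a clean background. Every replicate plate contains the same hidden variants, so agreement between plates cannot settle the question.

1. Use sequencing or allele-specific PCR on the whole panel, your N2 and the males you will cross with. Other stocks, including a ceh-14(ch3) strain, carry ot611 too, although you should not assume it masks anything in them.
2. Backcross to verified N2 and recover animals homozygous for np1 and free of ot611.
3. Put N2, the original stock and the new line on the same plates.
4. Subtract consecutive images taken two seconds apart, well by well. Call changes under 1% of body size quiescent. Quiescent runs over six seconds are sleep bouts, and everything else is motion. Validate this in your wells with paralyzed worms and awake larvae, as confinement can itself induce sleep.
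5. Calculate quiescent frames over total frames for each ten-minute window. Also export lethargus length, bout durations, transition counts and activity outside lethargus, which helps reveal general movement problems.
6. Plot sleep bout duration against preceding motion duration, and fit `sleep ~ preceding_motion * genotype + (1 | worm)`. The interaction tests whether mutants lengthen their sleep after long activity as N2 does.

If your saved images are frequent enough, try step 6 today. That response is impaired in ceh-17 mutants both before and after outcrossing, and a single total per well conceals it.

A deficit that appears after the crosses indicates a background modifier, but only reintroducing ot611 alone would show that fln-2 is responsible. Confirm the role of ceh-17 with rescue or another allele. Any claim about ALA needs cell-specific manipulation, because the gene is also expressed in SIA neurons.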